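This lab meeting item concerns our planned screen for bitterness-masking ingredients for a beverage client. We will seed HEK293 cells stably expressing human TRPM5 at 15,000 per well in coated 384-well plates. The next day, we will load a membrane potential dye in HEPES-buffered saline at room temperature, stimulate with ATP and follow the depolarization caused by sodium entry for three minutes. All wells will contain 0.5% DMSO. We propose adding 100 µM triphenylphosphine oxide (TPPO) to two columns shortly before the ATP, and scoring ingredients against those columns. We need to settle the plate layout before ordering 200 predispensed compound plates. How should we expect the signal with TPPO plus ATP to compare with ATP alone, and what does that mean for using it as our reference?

ATP activates the cells' endogenous P2Y receptors, which release stored calcium through phospholipase C. Calcium opens TRPM5, sodium enters, and the dye reports depolarization, normally as increased fluorescence. TPPO inhibits TRPM5, so it should shrink that response.

Could the block be too weak? Taking its half-maximal concentration as roughly 12 µM, simple binding predicts 100/(100 + 12), or about 89% inhibition. Voltage is not proportional to current, so the fluorescence response may fall by less, but the dose is sensible. TPPO acts quickly enough for addition shortly before ATP.

Delivery should not be a problem either. Reaching 100 µM at 0.5% DMSO requires a stock of 100 µM/0.005 = 20 mM, which is practical, and the solvent is matched across wells. The saline contains no serum to bind the compound. TRPM5 is temperature sensitive but works at room temperature, and three minutes captures its transient response. TPPO does not absorb visible light appreciably, so direct optical interference is unlikely.

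The calcium can also reach other channels, including endogenous TRPM4, so some depolarization may survive TPPO. That does not undermine the reference, because the difference between ATP alone and TPPO plus ATP is the portion you want to score. Test ingredients, however, could lower the signal by acting on the receptor, calcium release or the dye, which affects how you interpret hits.

I expect, with high confidence, that TPPO plus ATP will give a substantially smaller response than ATP alone, though probably not a flat trace. Keep the two TPPO columns as your inhibited reference, defining their response as 100% relative inhibition and vehicle plus ATP wells on each plate as 0%, and order the plates on that basis. Before describing any hit to the client as a TRPM5 inhibitor, counterscreen it for effects on the calcium response and the dye.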